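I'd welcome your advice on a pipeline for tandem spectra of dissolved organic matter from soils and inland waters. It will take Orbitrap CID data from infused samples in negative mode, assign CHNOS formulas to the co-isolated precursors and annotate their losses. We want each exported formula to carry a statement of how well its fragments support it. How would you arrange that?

Put a broad loss search, with P, Cl and F included, ahead of any formula filter. Some precursors in these mixtures match losses with those elements despite their CHNOS assignments, and CHOS assignments are particularly prone to it. A pipeline that filters first reports the support and drops the objections.

Have it recalibrate on dependable losses such as water and CO₂, retain unassigned signals, and compute every precursor-product gap per window. Look these up among thousands of negative-ion reference losses, allowing ±0.0002 Da. Compare elements with formulas, giving priority to abundant, extensively fragmented ions, and confirm that those which scarcely break apart collect few hits.

Don't let it rewrite formulas automatically. The effect is thinly documented, and could come from chance as well as from unresolved or misassigned ions. Reassignment with more elements and better resolution are follow-ups to try.

Export agreeing cases as retained, with no promise of purity, and cases with few hits as inconclusive. Export recurring conflicts as uncertain, and require independent confirmation before anyone announces another element.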